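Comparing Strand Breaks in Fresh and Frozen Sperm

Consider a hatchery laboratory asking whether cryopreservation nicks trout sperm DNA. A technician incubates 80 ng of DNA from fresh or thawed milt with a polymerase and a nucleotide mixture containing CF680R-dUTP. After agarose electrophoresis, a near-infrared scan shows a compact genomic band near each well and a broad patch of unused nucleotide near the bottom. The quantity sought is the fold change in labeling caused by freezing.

Distance from the unused nucleotide does not establish that a band's fluorescence was incorporated. The dye stock also contains fluorescent impurities that migrate alongside genomic DNA. If they contribute as much as the fresh sample's real signal, a fivefold increase reads as (5 + 1)/(1 + 1), or threefold. Calibration against dye standards leaves this error intact.

The remedy is to centrifuge each stopped reaction through a P30 gel-filtration column before electrophoresis. Small molecules remain in the resin while DNA emerges. Two controls, one without DNA and one without polymerase, receive the full dye dose and are run with and without this treatment. Appreciable genomic-position fluorescence in a treated control calls for further purification.

DNA is measured after the column. Incorporation per microgram is then the sample intensity minus the no-polymerase intensity, all divided by the product of the in-gel calibration slope and the band's DNA mass. Results are relative, since each nick may accept several labels.

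Evidence for these impurities is limited to CF680R-dUTP and some Atto680-dUTP batches on agarose. The same controls show whether other systems need cleanup.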